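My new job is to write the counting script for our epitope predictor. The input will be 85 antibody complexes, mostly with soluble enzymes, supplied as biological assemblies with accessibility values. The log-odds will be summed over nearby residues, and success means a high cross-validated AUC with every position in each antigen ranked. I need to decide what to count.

I'm defining the comparison class for a test that excludes nobody. If I count only plausible candidates, I'll cancel out whatever separates plausible from implausible, and that may be most of what such a test rewards.

My plausible candidates would be exposed residues. But their composition is close to that of epitopes, whereas the enzyme cores are very different. Dropping cores would drain the summed score of its main signal, and AUC would slide further as I raised the cutoff. Handling exposure separately sounds like a cure, but is known to leave a shortfall.

The script will therefore keep two tallies per training fold: residues within 4 Å of antibody, and all the others, including the completely buried. I'll weight down redundant sequences, add pseudocounts and take the log frequency ratios. Exposure can be blended in after spatial summing, but the counting step won't read the accessibility column at all.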